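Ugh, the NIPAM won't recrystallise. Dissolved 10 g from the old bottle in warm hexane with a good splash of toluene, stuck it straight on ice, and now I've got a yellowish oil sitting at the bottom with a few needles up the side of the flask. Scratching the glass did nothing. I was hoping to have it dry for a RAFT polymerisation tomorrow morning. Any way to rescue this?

Yes, it should be recoverable tonight. It has oiled out, most likely because it went straight on ice, with excess toluene and impurities from the old bottle making matters worse.

- Save a few needles as seeds, then rewarm the flask to 45–50 °C. Stay below about 60 °C, where NIPAM melts.
- Add warm hexane in portions, swirling well, aiming for roughly 100–150 mL in total. Add toluene a millilitre at a time only if much of the oil remains.
- Decant the clear solution from any stubborn yellow residue or gum, which probably contains water, polymer or oxidised inhibitor.
- Let it cool undisturbed, seeding at around 30–35 °C or the first haze. If droplets appear, rewarm until clear, add a little more solvent and cool more slowly.
- Once plenty of crystals have grown at room temperature, usually within an hour or two, give it 30 minutes on ice. Filter and wash with ice-cold hexane, keeping the mother liquor.

If it stays clear and the seeds dissolve, there is too much solvent, probably toluene. If it keeps oiling despite slow cooling, suspect water and dry the warm solution over sodium sulfate, then filter. In either case, you can strip the solvent at 30 °C or below and restart from hexane with minimal toluene.

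Crush the crystals, spread them thinly and dry them overnight under vacuum at room temperature, protected from light. Skip the oven, as NIPAM can sublime or polymerise. By morning you want white, free-flowing crystals at constant mass, and a quick proton NMR will reveal residual solvent or polymer. If they are still yellow when you filter them, recrystallise again before drying.

If time runs out, borrow a fresh bottle. RAFT often tolerates the supplied inhibitor at the cost of an induction period, so that is a safer bet than using the yellow oil.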